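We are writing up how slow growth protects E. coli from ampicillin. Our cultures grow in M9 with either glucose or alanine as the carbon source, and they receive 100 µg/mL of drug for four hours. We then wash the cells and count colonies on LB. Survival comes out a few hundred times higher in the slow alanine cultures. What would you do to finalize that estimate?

I would repeat it with liquid counts. LB plates can undercount wall-damaged survivors of fast cultures by tens of times while barely affecting slow ones, which inflates protection.

Wash samples taken before and after treatment, and make at least three tenfold dilution series, out to sterility, in each culture's own drug-free M9. Incubate until no more wells turn turbid, allowing lag plus about 28 doublings. Read a most probable number table and divide after by before.

The bias may differ in your strain, so plate alongside for both carbon sources and trust plates only where they agree.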